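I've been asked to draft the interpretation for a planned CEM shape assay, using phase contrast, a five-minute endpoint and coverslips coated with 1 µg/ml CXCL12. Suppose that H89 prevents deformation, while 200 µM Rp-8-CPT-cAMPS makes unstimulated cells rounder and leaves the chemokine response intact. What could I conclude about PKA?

I would have a competitive drug that acts at rest and stops acting upon stimulation. That pattern can arise whenever stimulation increases the drug's natural rival, so it need not mean that the target is dispensable.

The rival here is cAMP. I can't assume that Gi pushes it down, because CXCL12 actually sends it up rapidly in CEM cells, partly via calcium. The antagonist would probably be losing that contest, which H89, at the ATP site, never enters. Writing "H89 acts off-target" would risk a false negative.

I would write "unresolved" and weaken the stimulus, since this antagonist can work with three- to fourfold less CXCL12. That means repeating the 200 µM treatment, for 30 minutes, with a 0.3 µg/ml coat and separate resting baselines. I would conclude that PKA contributes if the induced change then shrinks, a biosensor shows PKA activation before deformation, and the anchoring disruptor Ht31 (20 µM, one hour) blocks the full-dose response.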